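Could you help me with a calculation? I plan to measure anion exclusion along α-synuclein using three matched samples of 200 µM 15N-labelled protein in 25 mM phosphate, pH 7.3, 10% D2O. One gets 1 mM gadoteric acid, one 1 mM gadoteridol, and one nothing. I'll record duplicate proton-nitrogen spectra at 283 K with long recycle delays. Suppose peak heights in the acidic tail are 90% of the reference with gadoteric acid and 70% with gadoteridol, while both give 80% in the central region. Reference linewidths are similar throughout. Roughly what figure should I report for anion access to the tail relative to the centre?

Report roughly 0.3, meaning that a singly charged anion has about three- to fourfold less access to the tail than to the centre.

Gadoteric acid carries a charge of −1 at this pH, whereas gadoteridol is neutral and very similar in size and relaxation properties. The relaxation that each adds is proportional to its local concentration, so their ratio isolates the effect of charge.

First convert the peak heights to added relaxation. For simple line broadening, the added rate divided by the original rate is I₀/I − 1. In the tail, this gives 0.11 for the anionic probe and 0.43 for the neutral one, a ratio of 0.26. In the centre, both give 0.25, a ratio of 1. The tail relative to the centre is therefore 0.26.

One might worry about using heights in place of measured rates, since signal also decays during the transfer delays. Treating the loss as entirely exponential gives ln(0.90)/ln(0.70), or 0.30, so the choice of model barely matters. The long recycle delays keep differences in longitudinal recovery from distorting the heights, and taking the ratio between regions cancels any uniform difference in probe strength or concentration.

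One significant figure is appropriate, because an error of two percentage points in the 90% value shifts the result by about a fifth. At 283 K, a ratio of 0.3 corresponds to the tail being roughly 30 mV more negative than the centre in this buffer.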